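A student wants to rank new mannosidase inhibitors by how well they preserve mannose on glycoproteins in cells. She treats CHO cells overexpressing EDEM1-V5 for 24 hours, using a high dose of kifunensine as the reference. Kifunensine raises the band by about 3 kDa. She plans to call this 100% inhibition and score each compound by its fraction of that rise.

**Does 3 kDa validate her reference?**

No. Five glycans retaining one to four mannoses apiece gain 0.8–3.2 kDa, but keeping EDEM1's slowly removed signal sequence would add a comparable 2–4 kDa.

**What should she score?**

She should run every denatured sample alongside a portion fully digested with PNGase F. The treated-to-control gap before digestion, minus the gap afterward, approximates the glycan contribution.

**What would a leftover gap mean?**

Something besides mannose is inflating the score, as can happen with EDEM1 after lengthy kifunensine treatment. Slower signal cleavage could be responsible, but that remains unproven.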